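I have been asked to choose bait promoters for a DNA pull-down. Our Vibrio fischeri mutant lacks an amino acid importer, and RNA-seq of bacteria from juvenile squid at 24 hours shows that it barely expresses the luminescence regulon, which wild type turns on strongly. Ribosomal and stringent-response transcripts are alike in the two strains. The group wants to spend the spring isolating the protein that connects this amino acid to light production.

The missing transcripts are all ones that must be switched on after colonization. A mutant that had gone quiescent would miss them too, leaving no connecting protein to find. The ribosomal and stringent-response reads cannot reassure me, since they measure shares of the RNA pool rather than synthesis.

Before choosing baits, I will give both strains an anhydrotetracycline-inducible fluorescent reporter and verify it in culture. I will pulse separate squid shortly after colonization and at 24 hours, with vehicle controls and parallel viable counts. For each animal, I will divide bacteria above the vehicle threshold by all independently labeled bacteria, then compare with time-matched wild type.

An early response proves that delivery and the reporter work. If living mutants then lose that response, they are quiescent, and the pull-down loses its rationale. If they keep it, specific regulation or a different local environment is worth pursuing. Dark wild-type cells would make the test uninformative.

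Evidence for this behavior comes from one species in macrophages, so I cannot presume it in squid. The bait order waits for the answer.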